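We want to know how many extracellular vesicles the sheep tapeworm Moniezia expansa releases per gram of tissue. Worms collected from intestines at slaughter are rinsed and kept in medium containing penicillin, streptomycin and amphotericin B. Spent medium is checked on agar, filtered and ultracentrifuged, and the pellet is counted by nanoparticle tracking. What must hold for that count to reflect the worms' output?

Add ciprofloxacin to the washes (10 µg/mL) and all culture medium (5 µg/mL), and count only daily harvests that pass both mycoplasma PCR and plating. This follows from how the pellet forms. Gut worms can carry mycoplasma, which lacks penicillin's target, often tolerates streptomycin and is unaffected by the antifungal. It generally escapes routine agar, passes filters and sediments with vesicles. Therefore:

Counted particles = vesicles + mycoplasma + other particles.

Tracking cannot separate these terms, so prevent the second during culture. The doses come from Ascaris, so first compare mycoplasma status, motility and vesicle activity with and without ciprofloxacin.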